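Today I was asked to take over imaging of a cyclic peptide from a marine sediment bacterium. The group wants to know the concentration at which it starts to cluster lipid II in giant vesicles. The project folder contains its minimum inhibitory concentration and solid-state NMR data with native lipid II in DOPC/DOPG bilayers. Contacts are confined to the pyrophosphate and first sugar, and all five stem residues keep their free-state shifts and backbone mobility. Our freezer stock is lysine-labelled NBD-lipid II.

Before thawing the stock, I should check whether its dye sits on anything this peptide needs. Lysine labelling can conceal clusters when a ligand engages the stem, and I could not exclude that from a detergent model or one mobile side chain. Here, though, the measurements come from bilayers, and the entire stem, including its backbone, is unaffected by binding. That is good evidence that it is uninvolved. I will use the freezer stock.

I need electroformed vesicles with roughly 0.4 mol% probe, grown in 300 mM sucrose. They will go onto BSA-coated slides holding peptide in 300 mM glucose. My dilution series will run from well below to well above the minimum inhibitory concentration, with one untreated sample. Using 488 nm excitation, I will record where patches first appear.

I will start with DOPC, then repeat in 1:1 DOPC/DOPG with and without 1 mM calcium, since charge and calcium can change how a peptide behaves. If the onset lies near the inhibitory concentration, I will report that agreement without claiming that it proves the killing mechanism.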